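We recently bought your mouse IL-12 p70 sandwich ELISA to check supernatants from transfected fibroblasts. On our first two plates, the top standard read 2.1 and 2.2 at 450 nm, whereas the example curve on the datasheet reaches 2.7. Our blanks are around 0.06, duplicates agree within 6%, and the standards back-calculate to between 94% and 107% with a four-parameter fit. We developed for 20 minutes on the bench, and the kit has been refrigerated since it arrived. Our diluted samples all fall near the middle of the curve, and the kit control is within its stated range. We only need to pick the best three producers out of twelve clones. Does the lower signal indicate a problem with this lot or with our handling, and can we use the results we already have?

Yes, you can use your results, and nothing you describe suggests a problem with the lot or your handling. The datasheet curve is an example, and absolute absorbance varies with room temperature, development time, washing, reagent lot and plate reader. Your samples are read against standards on the same plate, which accounts for those differences.

The checks that matter all look good: your blanks are low, duplicates agree, recoveries sit comfortably within the usual 80 to 120%, and the kit control is in range. Your samples also fall in the most reliable part of the curve, so there is no need to repeat either plate.

To choose your three clones:

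- Calculate each concentration from its own plate's curve, then multiply by the dilution factor.
- Correct for medium volume, viable cell number and collection time if you have them, expressing output as ng per million cells per 24 hours. Otherwise, a denser well can look like a better producer.
- Treat differences smaller than about 15 to 20% as ties, particularly between plates, and favor the healthier clone.

If third and fourth place are close, keep both, or seed the contenders at equal density in triplicate, change to equal volumes of fresh medium once they attach, and collect 24 hours later. Spin out the debris and run all the supernatants on one plate. Any that you need to store should go in single-use aliquots at -80 °C.

For future plates, you can keep the 20-minute development. Let the reagents reach room temperature for about 30 minutes before use, since cold reagents lower the signal. If the control ever falls out of range or the top standard drops steadily between runs, send us the lot number and raw readings.

It is also worth freezing early vials of your chosen clones and a runner-up now, because expression in transfected lines can decline with passage.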